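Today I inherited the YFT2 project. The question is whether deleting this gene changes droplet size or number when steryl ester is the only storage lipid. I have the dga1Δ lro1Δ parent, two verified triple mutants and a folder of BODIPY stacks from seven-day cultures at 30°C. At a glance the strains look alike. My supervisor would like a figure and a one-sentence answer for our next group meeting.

A quick "no effect" could be a false negative. These cells barely make droplets at 30°C, and even deleting seipin changes their appearance only slightly. I need fresh cultures at 37°C, where steryl ester builds up, droplets multiply and seipin mutants become obvious. Twenty-four hours is enough, so I can skip the week's wait.

I'll run the parent, the mutants and a matching ldb16Δ control in biological triplicate at both temperatures. Overnight starters go into inositol-free synthetic medium with 2% glucose, at OD600 0.1 and 200 rpm. Heat sensitivity would muddy things, so I must see live, stationary cells at harvest.

After staining with 1 µg/mL BODIPY 493/503, I want around 1,500 diameters per genotype and counts from at least 100 cells, empty or not. My figure will show histograms, because an average can hide opposite extremes.

I'll believe a negative only if warming gives the parent more droplets and ldb16Δ looks clearly wrong. Even then, my sentence will name the conditions, since YFT2 need not behave like a seipin complex gene.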